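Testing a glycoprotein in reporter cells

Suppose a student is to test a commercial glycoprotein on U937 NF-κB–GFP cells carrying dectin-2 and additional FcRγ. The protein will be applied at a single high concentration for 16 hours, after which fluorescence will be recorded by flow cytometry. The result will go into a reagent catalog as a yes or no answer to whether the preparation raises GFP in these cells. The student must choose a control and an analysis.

The appropriate control is a set of unstimulated wells of the same line. Seed replicate wells from one culture, add the glycoprotein to half, and add an equal volume of its buffer to the rest. After incubation, gate live single cells identically and obtain the median fluorescence of each well. Repeat on separate days, and calculate the treated-minus-control difference and its confidence interval, using days as the replicates.

More work is needed when a reporter must distinguish one dose from another. Additional FcRγ gives these cells greater brightness and sensitivity at the cost of a high resting signal and almost half of their information about dose. For quantitative work, lines with and without the extra adaptor are therefore compared by channel capacity, the measure of that information.

The catalog, however, asks only whether one concentration raises GFP. The elevated baseline is present in treated and control wells alike, so the ordinary comparison already accounts for it. The student should keep the existing line and enter "yes" if treated wells reproducibly exceed the buffer wells, or "no increase detected" if they do not.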